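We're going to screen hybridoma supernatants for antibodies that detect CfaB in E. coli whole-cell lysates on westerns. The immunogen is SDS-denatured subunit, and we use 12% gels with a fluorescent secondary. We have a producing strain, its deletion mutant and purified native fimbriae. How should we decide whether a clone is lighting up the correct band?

Best answer: People usually worry about getting only antibodies that need a folded epitope, but your denatured immunogen makes that unlikely. I'd think more about using an isolated substance to mark where it will appear in a mixture. Position reflects both the molecule and the material travelling with it, so the mark may not carry over.

CfaB is a case in point, because it migrates more slowly in lysate than in purified fimbriae. A good antibody could therefore seem to bind something slightly too large in cells, and you might drop the clone as cross-reactive.

Mark the position with fimbriae spiked into deletion lysate, starting with the first screen. Grow both strains the same way and equalise cells per lane. Spike before adding sample buffer, to about the producer's band intensity. Probe a four-lane panel with each candidate: fimbriae, spiked deletion, producer and unspiked deletion. Keep clones whose producer band sits level with the spiked band and vanishes in the unspiked deletion, even when the pure fimbriae run lower.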